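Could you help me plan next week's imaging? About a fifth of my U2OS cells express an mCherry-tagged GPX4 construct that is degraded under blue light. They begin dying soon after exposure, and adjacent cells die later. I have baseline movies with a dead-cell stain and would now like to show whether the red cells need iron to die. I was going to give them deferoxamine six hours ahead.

Make 2,2′-bipyridyl your main test, because it readily enters cells. Deferoxamine barely does, and even with six hours' head start it may save only the adjacent cells.

Dilute a 100 mM bipyridyl stock in DMSO to 100 µM, add it roughly 30–60 minutes before illumination, and leave it on. Include 0.1% DMSO and unlit bipyridyl controls. Locate the red cells before their tag disappears and count their deaths separately. Their rescue supports iron dependence. Findings are sparse and vary across labs, so run deferoxamine alongside to check this in U2OS.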